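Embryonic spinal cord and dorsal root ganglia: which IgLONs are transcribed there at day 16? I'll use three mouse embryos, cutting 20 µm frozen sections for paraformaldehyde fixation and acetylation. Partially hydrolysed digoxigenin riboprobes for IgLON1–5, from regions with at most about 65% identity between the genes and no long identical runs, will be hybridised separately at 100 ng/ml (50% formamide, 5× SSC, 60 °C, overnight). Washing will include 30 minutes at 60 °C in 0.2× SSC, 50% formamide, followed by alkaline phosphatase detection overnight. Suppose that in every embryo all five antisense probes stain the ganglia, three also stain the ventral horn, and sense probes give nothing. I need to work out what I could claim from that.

Let's follow one IgLON messenger RNA in a ganglion neuron. When we collect the embryo, its cell loses oxygen and starts to feel stress. Could that create the signal? We would need substantial new transcription of several adhesion genes during the minutes before freezing, which is implausible with a prompt, cold dissection. Freezing then stops the cell's activity. Our transcript is briefly exposed to RNases as the section thaws, until fixation holds it in place. Damage there would erase signal, so we are still looking at RNA the embryo made.

Next, our transcript spends the night among probe fragments. Could it hold on to one meant for a relative, making all five genes look positive? Hydrolysis would matter if it released short, nearly identical stretches, but we have excluded long identical runs. At 65% identity or less, a duplex loses tens of degrees of stability, as a rough estimate. Our wash at 60 °C in 0.2× SSC and 50% formamide is demanding even for a perfect match, so mismatched fragments should leave. The two probes that stain ganglia but spare the ventral horn also argue against general cross-reaction.

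Finally, the bound probe collects antibody, and colour builds overnight. Endogenous phosphatase or sticky ganglion tissue could produce colour too, but would also do so on our sense slides, which are blank.

We can therefore claim that transcripts of all five IgLONs are present in dorsal root ganglia at embryonic day 16, and that three are also detectable in the ventral horn, consistently across three embryos. We should describe the other two as undetected there, since low expression remains possible. We cannot rank abundance between different probes or infer protein, and showing that individual neurons co-express IgLONs, or that the ventral cells are motor neurons, would take double labelling.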